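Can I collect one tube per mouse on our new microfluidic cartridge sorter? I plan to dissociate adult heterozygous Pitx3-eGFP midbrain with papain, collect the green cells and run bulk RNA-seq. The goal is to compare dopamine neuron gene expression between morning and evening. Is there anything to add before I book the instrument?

Best answer: Add a purity check. Cells low in dopamine transporter (Dat) can form over half of such preparations, versus an estimated tenth in tissue, and roughly half of those sorted Dat-low cells lack dopamine markers. Changing sorters won't make GFP more specific.

Stain an aliquot for Th and Dat mRNA, scoring every GFP-positive cell. If Th-negative cells are rare, pool and report purity. Otherwise, try also gating on a Dat-Cre-driven red reporter. That combination is unproven and sacrifices Dat-low dopamine subtypes, so restain its output. Get any subtype proportions from sections.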